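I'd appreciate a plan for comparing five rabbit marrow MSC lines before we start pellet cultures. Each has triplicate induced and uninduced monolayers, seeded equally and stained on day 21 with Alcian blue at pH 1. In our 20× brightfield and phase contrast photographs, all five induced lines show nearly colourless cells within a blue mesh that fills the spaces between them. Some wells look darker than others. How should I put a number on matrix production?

Extract the dye and read its absorbance. That approach overrates a line when much of its blue is held within cell bodies, but your photographs show pale cells and stained material between them in all five. Here, total dye is a fair measure of deposited matrix.

Rinse all wells identically until the washes run clear, and drain them. Add the same volume of 6 M guanidine hydrochloride to each, seal the plates and shake gently overnight. Read equal aliquots at about 600 nm against a guanidine blank, diluting any that exceed the reader's linear range.

For each line, subtract the mean uninduced absorbance from the mean induced absorbance, and rank on that difference. Plot the individual wells too, and regard lines as tied when the gap between them is within the replicate variation. If you also want output per cell, use counts or DNA from parallel wells.

Take the leaders into pellets and confirm them at 28 days as usual, with safranin O and collagen II staining and checks for collagen I and mineralisation.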